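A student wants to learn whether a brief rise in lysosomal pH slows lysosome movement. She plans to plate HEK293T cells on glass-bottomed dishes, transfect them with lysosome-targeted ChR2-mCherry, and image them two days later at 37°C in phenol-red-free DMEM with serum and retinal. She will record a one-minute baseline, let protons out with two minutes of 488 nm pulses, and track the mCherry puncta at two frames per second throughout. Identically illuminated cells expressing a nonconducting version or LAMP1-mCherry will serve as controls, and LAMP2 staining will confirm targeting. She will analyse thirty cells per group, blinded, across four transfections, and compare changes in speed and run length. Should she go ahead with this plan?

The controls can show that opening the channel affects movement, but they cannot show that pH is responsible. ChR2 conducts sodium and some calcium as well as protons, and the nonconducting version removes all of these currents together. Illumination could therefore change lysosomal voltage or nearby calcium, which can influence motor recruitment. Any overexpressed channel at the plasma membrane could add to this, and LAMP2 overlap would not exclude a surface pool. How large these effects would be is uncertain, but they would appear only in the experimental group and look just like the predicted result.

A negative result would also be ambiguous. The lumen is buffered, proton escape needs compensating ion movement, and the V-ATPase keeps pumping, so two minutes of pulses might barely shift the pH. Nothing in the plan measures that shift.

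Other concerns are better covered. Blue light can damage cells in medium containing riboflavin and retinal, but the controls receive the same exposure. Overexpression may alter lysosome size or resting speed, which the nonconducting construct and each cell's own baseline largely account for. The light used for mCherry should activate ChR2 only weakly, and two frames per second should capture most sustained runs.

One assumption remains beneath all of this: has the tool been shown to move pH the intended way in these cells? The answer could not be predicted from the channel's properties and rests on only a small amount of experimental data. In HEK293T cells with a working V-ATPase, illuminating lysosomal ChR2 tends to make the lumen more acidic over roughly her two-minute window. The expected rise appears once bafilomycin blocks the pump. Her interpretation could therefore be backwards.

She should replace ChR2 with lysosomal NpHR3.0, which tends to alkalinise within a few minutes under 594 nm light. Tracking should use a green marker and dim blue excitation, so that imaging does not drive the opsin. Before collecting movement data, she should check in sister dishes that lysosomal pHluorin brightens with the active pump and stays flat in illuminated controls. Because NpHR3.0 also moves chloride and alters voltage, she should compare it with a brief ammonium chloride exposure. Slowing under both treatments would support a role for pH.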